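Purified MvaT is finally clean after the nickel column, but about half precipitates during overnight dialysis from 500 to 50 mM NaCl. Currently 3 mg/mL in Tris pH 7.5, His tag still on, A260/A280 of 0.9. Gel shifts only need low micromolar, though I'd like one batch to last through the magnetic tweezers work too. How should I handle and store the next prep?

Keep it in high salt, since MvaT oligomers tend to come out of solution at low ionic strength. Dialyse into 20 mM Tris pH 7.5, 500 mM NaCl and 10% glycerol at about 1 mg/mL. That is roughly 65 µM monomer, so you can dilute straight into assays, counting the salt carried over.

Your A260/A280 suggests some nucleic acid, which can worsen precipitation. Add a 1 M NaCl wash on the nickel column, then a heparin step if the ratio stays above about 0.7. Avoid added nuclease, as traces can nick tweezers tethers.

Spin, remeasure, flash-freeze 10 to 20 µL single-use aliquots and store at -80 °C. If it still precipitates, try cleaving the tag, especially if it adjoins the N-terminal oligomerisation domain.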